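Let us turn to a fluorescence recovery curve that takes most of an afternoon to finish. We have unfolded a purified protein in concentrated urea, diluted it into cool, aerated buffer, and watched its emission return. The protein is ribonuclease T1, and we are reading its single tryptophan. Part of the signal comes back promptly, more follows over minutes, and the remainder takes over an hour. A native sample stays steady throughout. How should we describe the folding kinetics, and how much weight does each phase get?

Most of you would first fit a sum of exponentials and treat them all as parts of folding. Here, you would be right.

When would you hesitate? You would do so if the light came from a GFP-type chromophore. Those preparations can harbor immature molecules that fold while dark and only later oxidize, typically contributing a tenth to a fifth of the recovery. You would fit that phase separately, measure reoxidation after dithionite reduction, and remove it from the folding fractions if the rates agreed.

Now consider our emitter. Tryptophan is complete when the chain is synthesized and has nothing to mature. Its brightness changes because its surroundings change, so even the last phase reports conformation. Indeed, proline isomerization is well known to slow the folding of this enzyme.

So write F(t) = F∞ − Σ Ai·exp(−ki·t), and use just enough terms to leave random residuals. Report each rate, divide each amplitude by the total change, and note any signal recovered during mixing. Keep the slowest phase in that total along with the others.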